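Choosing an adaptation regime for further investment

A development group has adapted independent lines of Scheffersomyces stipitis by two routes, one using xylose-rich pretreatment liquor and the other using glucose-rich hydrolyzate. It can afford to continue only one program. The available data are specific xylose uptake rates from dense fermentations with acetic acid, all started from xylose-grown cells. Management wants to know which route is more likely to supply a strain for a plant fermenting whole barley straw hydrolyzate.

A verdict on the programs is only as sound as the strain rankings beneath it. In the plant, yeast will consume glucose and then induce xylose metabolism under acid stress. Xylose-grown inocula have completed induction before the assay begins. A program that improved the transition may therefore appear to have achieved nothing, and be cancelled in favor of one that improved only the induced rate. Nor can the outcome be inferred from the adaptation medium, since xylose-rich liquor may yield good switchers.

Obtain the missing comparison before allocating funds.

1. Raise the parent and lines from both routes in paired defined-medium precultures containing 50 g/L glucose or 50 g/L xylose.
2. Take cells at an equivalent growth stage, confirming that sugar is still present, because glucose depletion can lift repression. Wash without sugar and pitch at once to an optical density of 40–50.
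3. Ferment 60–75 g/L xylose at 0, 5, 10 and 15 g/L acetic acid under uniform pH and aeration. Expect acid to slow glucose-grown cells more. The zero level shows whether a switching advantage also exists without stress.
4. Calculate q = fall in xylose concentration / (elapsed time × mean biomass concentration). Begin the common interval at pitching to include the lag, and close it before the fastest culture runs out. Measure ethanol yield as well.
5. Draw up a ranking against the parent for each preculture. Report q(glucose-grown)/q(xylose-grown) for each line; a value near one means that switching costs little. Do not pool without testing for a strain × preculture interaction.
6. Compare the routes, treating independent lines as replicates. If the rankings disagree, use the glucose-grown results for this plant. The xylose-grown results would govern a plant feeding low-glucose liquor to induced cells.
7. Run each route's finalists in barley straw hydrolyzate, checking volumetric and specific rates, because poor growth can cancel a high rate per cell.

Reversals of this kind rest on narrow evidence, and their mechanism is unproven. Neither route should be presumed superior until the paired assay has been done.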